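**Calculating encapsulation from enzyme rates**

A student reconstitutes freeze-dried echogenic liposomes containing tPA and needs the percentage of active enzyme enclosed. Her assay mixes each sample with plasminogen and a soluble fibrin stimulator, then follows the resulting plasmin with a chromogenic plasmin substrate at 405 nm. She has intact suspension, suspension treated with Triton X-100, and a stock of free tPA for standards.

Comparing intact with lysed samples works when the enzyme's substrate cannot reach the enclosed pool. It can fail in freeze-dried echogenic liposomes when tPA is assayed directly with a small peptide, which enclosed enzyme can still cleave. In that case, one measures the activity that survives excess PAI-1 and disappears with detergent plus PAI-1.

Here, however, tPA acts on plasminogen, a large protein from which the enclosed enzyme is shielded. The color reports plasmin formed outside the liposomes. Intact samples therefore measure accessible tPA, and the student can use the ordinary comparison.

1. Take two equal aliquots. Incubate one with 0.5% Triton X-100 for five minutes at room temperature, and give the other the same volume of buffer.
2. Dilute both in isotonic buffer containing 1 mg/mL BSA, handling the intact sample gently.
3. Prepare two series of free tPA standards, each matching one sample's final detergent concentration. This accounts for any effect of Triton on the coupled reaction.
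4. Add identical amounts of plasminogen, stimulator and plasmin substrate to samples and standards. Include blanks without tPA, and sample wells without plasminogen to confirm that direct cleavage is negligible.
5. Follow the early reaction. Because plasmin accumulates, take the slope of blank-corrected absorbance against time squared.
6. Convert each slope to tPA activity with the matching standards, and check that two dilutions give the same result after correction for dilution.
7. Calculate **enclosed percentage = 100 × (lysed activity − intact activity)/lysed activity**, and repeat with independent vials.

The accessible pool includes both free enzyme and exposed enzyme on the liposome surface. The remainder is shielded active enzyme, although the assay cannot establish its exact location. Membrane behavior varies between laboratories' preparations, so she should confirm that intact activity stays steady over her handling time and that further detergent releases no more. She can then report the result without an inhibitor step.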